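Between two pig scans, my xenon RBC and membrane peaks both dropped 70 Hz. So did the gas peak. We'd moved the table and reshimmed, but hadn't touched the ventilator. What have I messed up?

You almost certainly haven't messed up anything. When the gas, membrane and RBC peaks all move by the same amount, the field at the lungs has changed relative to the scanner's reference frequency, and moving the table and reshimming can easily do that. At 3 T, 70 Hz is about 2 ppm for xenon. A change in blood oxygenation would instead move the RBC peak relative to the other two.

Reference each spectrum to its own gas peak and compare them again. The gas-to-membrane and gas-to-RBC separations should agree between scans within your usual fitting uncertainty, in which case you can use both sets of chemical shifts. If your fitting script uses fixed starting frequencies or tight bounds, shift those by 70 Hz too, so that no peak gets pinned against a limit.

It's also worth comparing the gas linewidths. A similar or narrower line means the new shim is fine, while a clearly broader or lopsided one means you should reshim over the lungs before the next dose. The offset is small compared with the bandwidth of typical submillisecond excitation pulses, so the RBC-to-membrane ratio should barely change. If you acquired Dixon images, the echo time still holds because it depends on the separation between the dissolved peaks. Just check for extra gas contamination, since the gas peak may have moved away from the null in your pulse profile.

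Next time, settle the table position and shim first, then keep both fixed for any scans you want to compare. If you do have to move, remeasure the proton center frequency over the lungs and multiply it by the ratio of xenon gas to proton frequency from a good session, keeping all the decimal places. That recenters you without spending a dose. Your 70 Hz corresponds to about 250 Hz on protons, which you may find in the scanner's adjustment log if it recentered after shimming.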